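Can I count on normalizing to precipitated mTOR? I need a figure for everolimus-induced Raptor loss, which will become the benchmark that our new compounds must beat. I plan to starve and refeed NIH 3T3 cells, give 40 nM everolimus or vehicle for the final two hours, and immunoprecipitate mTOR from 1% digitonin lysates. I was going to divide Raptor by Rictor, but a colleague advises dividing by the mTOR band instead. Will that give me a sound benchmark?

Yes. Dividing by precipitated mTOR accounts for how much bait each IP captured, and it tells you how much Raptor you recovered per unit of mTOR.

Rictor cannot do that job, because under your conditions everolimus lowers its recovery too. Dividing one falling band by another cancels part of the Raptor loss. Your benchmark would be too easy to beat, and a compound that left Rictor alone could look better than everolimus while removing no more Raptor.

Blot the IPs and inputs for all three proteins. In each IP lane, calculate Raptor/mTOR, then divide the treated value by the refed vehicle value. Do the same for Rictor, and expect both results to be below 1. If mTOR drops in proportion to its partners, check capture and extraction.

These numbers describe recoverable association. For signaling, probe the inputs, where everolimus will suppress phospho-S6 and spare phospho-AKT S473 despite the weaker Rictor band in the IP.

Set your benchmark at one minus the relative Raptor recovery, and score every new compound by the same calculation.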